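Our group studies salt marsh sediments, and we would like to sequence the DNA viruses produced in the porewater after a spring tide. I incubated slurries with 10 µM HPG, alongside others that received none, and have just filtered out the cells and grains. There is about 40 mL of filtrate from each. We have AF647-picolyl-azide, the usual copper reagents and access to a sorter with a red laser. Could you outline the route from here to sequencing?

Build the day around a six-hour click reaction without oxygen. Viruses give so little light that the customary 15–30 minutes may not lift them out of the noise. Slow labeling with scant dye can yield stronger positives and a cleaner control.

First concentrate each filtrate on a 100 kDa unit and rinse three times with 0.02 µm-filtered PBS. Pass argon through all solutions, which keeps copper catalytic and should limit DNA damage. Make each sample up to 250 µL with fresh reagents, reaching 0.1 µM azide, 0.5 mM CuSO₄, 2.5 mM THPTA, and 25 mM of both sodium ascorbate and aminoguanidine. Let it stand for the six hours at room temperature in a small, tightly shut, foil-wrapped tube.

Rinse again, apply SYBR Gold and keep at 4 °C, sorting within 12 hours. Draw the gate on AF647 versus side scatter using identically clicked HPG-free material. Open the collected virions by liquid nitrogen freezing and alkaline treatment, then use multiple displacement amplification.

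Porewater may behave differently from seawater, so also try 30 minutes on labeled and control portions, comparing separation and contig recovery at equal particle numbers and sequencing depth.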